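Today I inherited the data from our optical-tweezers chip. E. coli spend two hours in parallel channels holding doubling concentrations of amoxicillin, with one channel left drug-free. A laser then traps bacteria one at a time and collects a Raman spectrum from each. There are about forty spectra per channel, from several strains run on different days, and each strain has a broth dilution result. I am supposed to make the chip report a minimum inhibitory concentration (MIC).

My first thought is to reduce each channel to its mean, but what would that mean contain? Around the MIC, amoxicillin can raise nucleic-acid bands and lower protein bands in some cells, reverse that pattern in others, and leave the rest alone. If a third went each way equally far, I would see nothing although most had responded, and I would set the MIC too high. A linear classifier would not rescue me, since one plane cannot cut both ends away from the middle. Trapping the cells changes none of this, so I need a nonlinear decision for each cell.

1. I will remove the chip and medium background, crop to 650–1750 cm⁻¹ and normalise.
2. For every cell, including controls, I will calculate d = x − mean(controls), using the drug-free channel for that strain and run.
3. I will plot histograms of the leading principal component scores, looking for two tails and for extra variance near 783, 1240, 1483 and 1574 cm⁻¹ (nucleic acids) and 1125 and 1443 cm⁻¹ (protein). Both tails stay in.
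4. Using susceptible strains, I will label untreated cells "no effect" and cells at inhibitory doses "effect", even those that look normal. Lower doses and resistant strains are for testing.
5. I will train a support vector machine on the full differences with K(d,d′) = exp(−γ‖d−d′‖²), tuning γ and the cost inside the training folds.
6. Each channel gets its cells' majority verdict. The concentration where that flips to "effect" is my MIC estimate, and I expect wavering just below it.
7. I will subsample treated and control cells, starting around eleven each, to see how many we need to trap.

Support for this approach is narrow, and I cannot assume it beats averaging on our chip. I will compare both against broth dilution on the same held-out days and strains, and confirm that resistant strains vote "no effect" below their MICs.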